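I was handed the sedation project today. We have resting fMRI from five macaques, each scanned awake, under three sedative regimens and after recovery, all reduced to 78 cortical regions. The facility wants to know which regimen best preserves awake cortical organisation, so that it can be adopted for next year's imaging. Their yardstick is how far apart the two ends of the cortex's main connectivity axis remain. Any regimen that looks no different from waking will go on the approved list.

I should compare gradient range under a planned spread of kernels and densities before approving anything. This decision rewards a null result, and the default diffusion embedding can return one even when the gradient has contracted.

The defaults keep 10% of each row, about eight connections here, and then convert cosine similarity c to normalized angle, 1 − arccos(c)/π. That discards weak connections and flattens the affinities. Lost contrast is a plausible reason for the misses, though it is untested.

Before looking at conditions, I'll fix cosine, 10% density and alpha 0.5 as primary. Each scan's range will be the maximum minus the minimum of its first gradient. I'll also run normalized angle at 10%, 50% and 90% density, which means BrainSpace sparsity 0.9, 0.5 and 0.1. Denser cosine runs go in too, although the gains may not add. Alpha changes little, so it can stay put.

Every affinity graph needs to be connected. Sparse cosine graphs can fragment, and eigenvalues near one inflate range through the λ/(1−λ) scaling. If I see that, I'll raise density for all scans.

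I'll compare each regimen with waking only under identical settings, and tabulate standardized effect sizes with intervals for every variant, without choosing by p-value. The direction should agree across settings, and a real contraction should reverse in the recovery scans.

A regimen could spare the first gradient and still alter others. So I also need the second gradient's range and the dispersion, which is the summed squared distance of regions from their centroid across three gradients. Eigenmode-based hierarchical integration is worth adding because it may track arousal better.

The support for these settings comes from few animals and one parcellation, so agreement within our own data matters. I'll recommend a regimen only if its departure from waking stays small throughout. If the intervals are wide, I'll say we can't yet choose.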